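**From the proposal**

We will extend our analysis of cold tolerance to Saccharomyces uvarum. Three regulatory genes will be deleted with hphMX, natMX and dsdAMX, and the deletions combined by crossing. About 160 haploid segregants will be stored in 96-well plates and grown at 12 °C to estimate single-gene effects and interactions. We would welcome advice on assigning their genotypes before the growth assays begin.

**Colleague's review**

The tempting method is one selective plate per marker, which treats three different assays as equally accurate. Where one label is noisier than the rest, the factor it records tends to look less important, because its comparison groups contain each other's members.

In S. cerevisiae, D-serine calls for dsdAMX can be that noisy label, with perhaps a tenth or more wrong while antibiotic calls hold up. The evidence is thin and the cause unidentified, so for S. uvarum this is a suspicion. If it applies, random errors would understate the third regulator's role in the cold, and errors tied to fitness could invent interactions. Parental controls and Mendelian ratios could look normal in either case.

I recommend scoring the antibiotics on plates and confirming the dsdAMX locus molecularly in all 160 strains. Design a flanking primer and a native-gene primer from the S. uvarum sequence, and add a cassette primer that yields a product of another size. Run both parents and a no-template control. Spot-check the antibiotic loci in about 30 strains across the classes, typing everyone at any locus with confirmed errors. Comparing D-serine and PCR calls should show whether the problem extends to this species. Rely on plates alone only once the two agree across your genotypes on your medium.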